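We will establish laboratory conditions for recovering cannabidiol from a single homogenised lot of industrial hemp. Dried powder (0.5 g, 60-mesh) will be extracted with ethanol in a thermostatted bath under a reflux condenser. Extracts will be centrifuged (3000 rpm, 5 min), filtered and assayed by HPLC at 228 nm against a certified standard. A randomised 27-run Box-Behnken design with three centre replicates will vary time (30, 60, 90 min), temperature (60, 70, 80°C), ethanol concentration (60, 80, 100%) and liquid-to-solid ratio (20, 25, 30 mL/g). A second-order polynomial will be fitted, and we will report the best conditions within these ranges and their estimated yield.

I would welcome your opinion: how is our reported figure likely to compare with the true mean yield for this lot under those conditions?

Let's follow a cannabinoid molecule into the flask. In dried, unheated hemp it is probably CBDA, sitting in exposed resin. It dissolves within minutes, then spends the remaining time in hot solvent, where it may decarboxylate to CBD. At 60 to 80°C that conversion is incomplete and increases with time and temperature. Once cooled, it changes little during spinning, filtering and a short wait for injection, and HPLC separates the two forms. Our yield therefore includes CBD made in the bath, but so does the true yield under those conditions. We create no mismatch as long as we cool consistently and correct for any solvent loss.

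Next, we choose the highest point on a noisy fitted surface, which favours places where error happened to be positive. That matters most when the real surface is nearly flat. Here, conversion and solvent composition should produce differences well beyond the scatter from a homogenised powder, so chemistry will mostly choose the winner. Noise may choose the setting of a weak factor such as liquid-to-solid ratio. If repeatability is roughly 2 to 3%, we might expect optimism of roughly a few percent at most.

Finally, our molecule may give the most CBD at the hottest, longest setting. A Box-Behnken design never tests three or four extremes together, so an optimum there is less precisely estimated. A quadratic also only approximates accelerating decarboxylation and the temperature ceiling near 78°C where ethanol boils. That error could go either way and may exceed the selection bias, but it is unlikely to be gross if the residuals look sound.

We should expect our figure to be close to the true mean, more likely slightly high than low, and roughly within 5 to 10% in relative terms. We can report it with its confidence interval as model-estimated CBD yield, which is distinct from total CBD plus CBDA. Fresh extractions at the chosen setting would give an estimate free of selection bias.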